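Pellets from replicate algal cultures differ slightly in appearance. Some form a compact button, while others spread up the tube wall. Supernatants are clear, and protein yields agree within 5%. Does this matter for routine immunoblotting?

No. Clear supernatants and protein yields within 5% indicate that the cells are being recovered consistently, so carry on and load equal protein as usual.

Pellets often spread up the wall in a fixed-angle rotor, and small differences in tube surface or cell stickiness are enough to change their shape. Draw off the supernatant from the opposite side, then rinse the lysis buffer down the wall to collect the whole smear. Placing microtubes with their hinges facing outwards makes thin pellets easier to find.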